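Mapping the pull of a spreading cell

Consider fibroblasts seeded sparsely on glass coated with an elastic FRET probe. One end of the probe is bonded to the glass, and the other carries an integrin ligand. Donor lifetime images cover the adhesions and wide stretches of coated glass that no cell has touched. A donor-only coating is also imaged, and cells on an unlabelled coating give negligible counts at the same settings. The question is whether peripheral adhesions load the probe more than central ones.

Tension separates the fluorophores, reducing FRET and lengthening donor lifetime. The usual analysis measures this increase from an unloaded reference.

That reference needs particular scrutiny when it is made by deleting one of a protein's anchors. Truncated controls typically have shorter lifetimes than their sensors, but they are different molecules, and limited evidence shows the opposite order for two nuclear envelope sensors in mouse embryos. Their means, localisation and regional stability must therefore be checked, along with the sensor's response to relaxation. In the present experiment, the untouched glass carries the same intact probe with nothing attached to its free end. It is a sound baseline, and ordinary subtraction applies.

1. Outline peripheral adhesions, central adhesions and nearby cell-free patches in each image. Sum the photons within each class.
2. Fit the decays by Poisson maximum likelihood, allowing for the instrument response and constant background. Use one exponential if it suffices.
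3. If two are needed, calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). In tissue, a fast term would be estimated across the field and excluded as probable autofluorescence. Here the unlabelled sample is dark, so both terms belong to the probe.
4. Calculate Δτ = τ(adhesion) − τ(cell-free) for each adhesion class. A larger positive value indicates greater average probe extension.
5. If efficiencies are wanted, use E = 1 − τ/τ(donor-only). The donor-only coating supplies zero FRET, while the untouched probe supplies zero force.
6. Take the peripheral minus central difference within each cell, and summarise it across independently prepared coverslips.

Report the outcome as relative loading. Each region contains both engaged and unengaged probes, so its lifetime does not directly give the force on a single integrin.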